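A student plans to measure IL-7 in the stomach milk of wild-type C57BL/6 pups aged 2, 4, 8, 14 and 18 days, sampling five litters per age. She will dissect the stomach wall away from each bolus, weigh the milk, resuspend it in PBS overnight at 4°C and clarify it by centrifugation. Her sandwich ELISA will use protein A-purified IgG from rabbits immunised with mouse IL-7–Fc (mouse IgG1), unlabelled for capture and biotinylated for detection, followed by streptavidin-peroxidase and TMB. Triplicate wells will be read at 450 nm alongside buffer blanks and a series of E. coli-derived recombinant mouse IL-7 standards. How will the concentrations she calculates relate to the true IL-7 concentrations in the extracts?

Let's draw what the rabbits saw: mouse IL-7 joined to the Fc of mouse IgG1. Both halves are foreign to a rabbit, so we expect antibodies against both. Protein A collects IgG regardless of specificity, which leaves anti-mouse Fc antibodies in both our capture and detection reagents.

Now we add the sample. Mouse milk contains maternal IgG, which survives well in the suckling stomach. Its Fc has two identical chains and many epitopes, so it can bridge the capture and detection antibodies. We have built a mouse IgG sandwich assay alongside the IL-7 one.

Is that large enough to matter? As rough estimates, milk IgG runs at tens to hundreds of micrograms per millilitre, whereas we expect IL-7 at picograms to low nanograms per millilitre. Even after dilution, a small anti-Fc fraction could dominate the signal. The buffer blanks and E. coli-derived standards contain no mouse IgG, so they will look perfectly normal. We might also lose some IL-7 to proteolysis or the discarded curd, but that is unlikely to offset such an excess.

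Her calculated concentrations will therefore probably greatly overestimate the true ones, and any age trend may mainly follow maternal IgG. We cannot fix this with a constant correction. She should use antibodies raised against Fc-free IL-7, or deplete hers on immobilised mouse IgG and affinity-purify them on recombinant IL-7. She should then confirm that purified mouse IgG1 and, ideally, milk from IL-7-deficient dams read as blank.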